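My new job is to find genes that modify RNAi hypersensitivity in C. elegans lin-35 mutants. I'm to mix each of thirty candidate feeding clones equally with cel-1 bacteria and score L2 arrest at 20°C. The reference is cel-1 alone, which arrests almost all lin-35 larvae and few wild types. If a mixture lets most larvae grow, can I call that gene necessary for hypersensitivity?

Adding a second ingredient also halves the first. If a treatment only narrowly pushes its subjects over a threshold, that alone can abolish its effect.

Knockdown by cel-1 is probably that marginal here, so even an irrelevant clone could look like a powerful suppressor. I couldn't call the gene necessary.

Indeed, swapping only a third of the cel-1 culture for empty vector can reduce arrest to about 5%, although the evidence for that number is slim. I'll first test density-matched mixtures of 100%, 85%, 75%, 67% and 50% cel-1 with vector, and compare every candidate with vector at the same fraction. To seek suppressors, I need a mixture that keeps control arrest high. To seek enhancers, I can accept a control near the floor, so I'll use the strongest mixture giving about 5–20%.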